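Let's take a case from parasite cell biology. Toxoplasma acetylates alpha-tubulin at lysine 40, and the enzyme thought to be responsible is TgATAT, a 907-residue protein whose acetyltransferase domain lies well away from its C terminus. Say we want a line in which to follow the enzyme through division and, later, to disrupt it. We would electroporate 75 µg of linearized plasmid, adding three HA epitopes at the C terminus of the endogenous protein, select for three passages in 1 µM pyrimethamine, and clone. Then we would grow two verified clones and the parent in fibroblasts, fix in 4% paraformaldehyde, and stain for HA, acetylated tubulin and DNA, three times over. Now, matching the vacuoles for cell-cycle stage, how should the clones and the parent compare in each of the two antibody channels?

We should see HA staining only in the clones, and essentially the same acetylated tubulin staining in all three lines. The parent has no epitope, so it defines the HA background. In the clones, the native promoter still drives TgATAT, so the signal may vary through the cycle, and the two should agree at matched stages. Could the tag impair the enzyme? It would have to disturb folding or targeting, and we are adding only about 30 residues to a 907-residue protein, far from its catalytic domain, so that is unlikely. We therefore expect the mother's subpellicular microtubules and the daughter buds to be as strongly acetylated as in the parent.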